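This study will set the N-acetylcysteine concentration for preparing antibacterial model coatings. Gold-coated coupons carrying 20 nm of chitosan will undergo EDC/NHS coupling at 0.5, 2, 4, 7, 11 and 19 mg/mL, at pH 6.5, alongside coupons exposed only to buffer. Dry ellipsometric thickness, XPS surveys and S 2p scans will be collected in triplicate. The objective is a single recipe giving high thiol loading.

Conditions will be screened for coating retention before sulfur is compared, because excess thiol may displace chitosan and bind gold, inflating sulfur on failed coupons. Any condition thinner than the buffer control beyond replicate scatter will be excluded, with increased Au 4f taken as corroboration. This applies even without gold thiolate at 162 eV, which emerges later than thinning. Detectable thiolate will also mean exclusion. Among eligible conditions, we will multiply total sulfur by its 164 eV area fraction and select the lowest concentration at which that quantity stops increasing.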